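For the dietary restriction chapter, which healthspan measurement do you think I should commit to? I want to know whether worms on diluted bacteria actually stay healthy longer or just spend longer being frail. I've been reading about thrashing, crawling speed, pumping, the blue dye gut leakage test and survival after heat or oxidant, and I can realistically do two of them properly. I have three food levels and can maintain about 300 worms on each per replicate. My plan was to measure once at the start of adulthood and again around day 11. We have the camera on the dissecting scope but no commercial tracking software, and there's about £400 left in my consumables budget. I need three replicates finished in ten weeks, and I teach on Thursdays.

I'd commit to crawling speed, with heat survival as the second measure. Movement tracks frailty directly, while heat tests resilience. Pumping is entangled with food availability, and dye leakage is mainly informative late in life.

The bigger change is your schedule. Two ages can't distinguish longer health from longer frailty, so you need later measurements and a lifespan curve.

- Follow about 120 worms per food level for survival, filming 20 to 30 every Monday and Friday until most are dead.
- Film for 30 seconds after a standard tap on an unseeded plate, then return them. Worms slow down on food, so filming on their own diets would bias the comparison. Count living nonmovers as zero.
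- Use the rest for heat survival around days 1, 3, 5, 8 and 15, about 30 each time. Resistance can rise before it falls, so days 1 and 11 alone could hide a decline. The pattern varies between labs and assays, so check where each diet peaks and measure decline from there. Pilot the duration at 35°C and score the next day.
- Analyse with Fiji and wrMTrck, both free, leaving your money for plates. Test a video first, because tracking needs even lighting.

Start replicates in weeks 2, 3 and 4, allowing six weeks each. Define frailty beforehand, for example as below half of young adult speed, and report both the days and the fraction of life spent above that threshold.

If tracking proves troublesome, switch to thrashing, which you can count by eye from videos.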